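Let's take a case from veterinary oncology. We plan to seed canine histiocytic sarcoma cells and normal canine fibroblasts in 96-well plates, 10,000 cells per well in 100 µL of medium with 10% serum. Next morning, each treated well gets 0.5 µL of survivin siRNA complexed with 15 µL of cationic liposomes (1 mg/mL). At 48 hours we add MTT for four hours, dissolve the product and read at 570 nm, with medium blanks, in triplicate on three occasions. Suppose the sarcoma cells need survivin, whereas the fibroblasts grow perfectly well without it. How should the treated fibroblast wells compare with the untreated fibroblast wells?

If survivin loss were the only difference between the wells, we would expect the fibroblasts to match. But the treated wells also receive lipid and double-stranded RNA, so let's work out the dose.

We are adding 15 µg of liposomes to about 115 µL, which is roughly 130 µg/mL. A usual 96-well transfection uses very roughly 0.2 to 1 µg of lipid, so we are some fifteen to seventy-five times higher, with no medium change described for 48 hours. Cationic lipids damage membranes and mitochondria, commonly at tens of micrograms per millilitre. Serum offers some protection and formulations vary, but ours would have to be unusually gentle to be harmless here. The small amount of siRNA is unlikely to neutralise much of that charge.

Could the RNA itself matter? Off-target silencing or innate immune activation might add to the loss, but with a short duplex we would expect that to be secondary to this lipid load. Medium blanks correct for neither effect.

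So we should expect the treated fibroblasts to give a lower A570 than untreated fibroblasts, probably substantially lower, even though they do not need survivin. The exact drop needs measuring, and the same toxicity would confound any killing of sarcoma cells. We should check the stock concentration and volume, titrate the lipid down to a tolerated dose that still gives knockdown, and include liposome-only and non-targeting siRNA wells for both cell types. Against that matched non-targeting control, we would expect the fibroblasts to be about unchanged and the sarcoma signal to fall.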